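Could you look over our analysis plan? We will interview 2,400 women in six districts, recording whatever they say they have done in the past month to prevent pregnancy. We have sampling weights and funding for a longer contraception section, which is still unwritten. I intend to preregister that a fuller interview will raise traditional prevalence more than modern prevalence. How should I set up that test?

Your hypothesis needs a counting rule, because under the standard one I would predict the opposite. Women leave considerable modern use unmentioned, and naming implants and injectables can double their reported use in some districts.

First, fix your classification, with withdrawal and periodic abstinence as traditional. After the open question, describe each unmentioned method to every respondent and ask about the same month. Save both sets of answers.

Next, compute weighted modern-only (M), traditional-only (T) and combined (C) shares before and after prompting. Modern prevalence rises by ΔM + ΔC.

Register one comparison as primary, but publish both. Standard most-effective-method coding credits traditional methods with only ΔT, since a pill user who adds withdrawal stays modern. Any-use coding credits them with ΔT + ΔC, which modern gains can still rival. Specify percentage points, because proportional gains tend to favor the smaller baseline.

The evidence across teams is mixed, so test these expectations in a district-by-district pilot. A prompted yes can also be wrong, so compare interviewers and request insertion or injection dates.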